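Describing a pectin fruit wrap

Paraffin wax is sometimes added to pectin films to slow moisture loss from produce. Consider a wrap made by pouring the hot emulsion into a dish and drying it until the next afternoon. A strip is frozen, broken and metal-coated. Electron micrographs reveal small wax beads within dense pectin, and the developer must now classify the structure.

Beads establish only that some wax lies inside. Fracture images chiefly show relief and can miss wax layers on both faces, including the dish side. Before classifying, dye the wax with Sudan III, emulsify and recast. Examine cross-sections by differential interference contrast at about 200× beside a wax-free control, then survey each face by SEM. Colored bands with internal beads indicate partial stratification. Color throughout, with consistent surfaces, indicates dispersion. Evidence for overlooked layers is slim and comes from protein films, so test pectin without presuming the outcome.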